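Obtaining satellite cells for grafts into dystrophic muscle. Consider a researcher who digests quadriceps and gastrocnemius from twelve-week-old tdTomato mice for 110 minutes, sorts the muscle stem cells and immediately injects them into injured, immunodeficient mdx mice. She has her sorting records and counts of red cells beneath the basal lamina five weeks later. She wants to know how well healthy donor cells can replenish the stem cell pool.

Graft counts arise from cells that have first endured being cut and digested out of their niche. Within 40 minutes, this treatment activates the kinases p38 and JNK, encouraging cells to leave quiescence or die. Her counts thus reflect isolation damage as well as potency, and prompt injection cannot undo it.

The remedy is to inhibit both kinases from harvest onwards and to limit time in the enzymes. Muscle is collected into 1 µM SB202190 and 0.25 µM SP600125, concentrations also used for washes. Every other solution, from digestion to the collection tube, contains 10 µM and 2.5 µM respectively. After 20 minutes at 37 °C, the suspended cells are decanted into ice-cold buffer. The settled pieces receive fresh enzymes for a final 20 minutes, and the fractions are pooled for sorting. Where release is poor, a time course identifies the shortest workable incubation.

Viability and yield per gram should exceed those of a DMSO-only preparation. Improved engraftment probably reflects better survival or expansion, but it rests on little evidence and should be confirmed against that control in her own hosts.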